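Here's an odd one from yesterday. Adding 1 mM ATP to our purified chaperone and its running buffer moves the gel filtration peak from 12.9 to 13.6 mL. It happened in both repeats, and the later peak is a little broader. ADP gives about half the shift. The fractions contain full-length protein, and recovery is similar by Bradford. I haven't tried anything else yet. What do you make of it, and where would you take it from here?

This looks like a real nucleotide response, and my first guess is that ATP shifts the chaperone towards smaller oligomers. On a 24 mL column, 0.7 mL is substantial, and exchange between species during the run would explain the broadening. Hsp70s, for example, behave this way.

The next possibility is compaction at constant mass, as when Hsp90 closes. Third, ATP may release a copurified client. ADP could give half the shift through partial occupancy or a weaker effect, although ATP contamination is worth excluding.

I'd take it in this order:

1. Run SEC-MALS with no nucleotide, ATP and ADP, at about 2 mg/mL. Lower mass means dissociation or client release, while unchanged mass means a shape change. Use refractive index for concentration and equilibrate thoroughly, because nucleotide interferes with UV detection.
2. If MALS isn't handy, repeat your runs at the same injection volume over a tenfold or wider concentration range. A peak that moves later on dilution indicates reversible association, whereas compaction should be independent of concentration. Run a standard protein with and without ATP too, to exclude a column effect.
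3. Silver-stain fractions across both runs, including the late ones, to look for a departing client. If you find one, add an MgATP wash to the purification.
4. Reinject the shifted peak without nucleotide. A return to 12.9 mL supports a reversible switch, while staying at 13.6 mL suggests that something was stripped off or that nucleotide remains bound.
5. Compare ATP with AMP-PNP or ATPγS to ask whether binding is sufficient. Analogues don't always mimic ATP, so a hydrolysis-deficient mutant is the better follow-up to a negative result.

Keep about 5 mM MgCl₂ in every buffer, including the control, and use fresh, neutralised nucleotide. Treating the ADP with hexokinase and glucose removes contaminating ATP.

If the masses remain ambiguous, sedimentation velocity with interference optics can separate size from shape. If they are clearly unchanged, SAXS with and without ATP is the natural next experiment.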